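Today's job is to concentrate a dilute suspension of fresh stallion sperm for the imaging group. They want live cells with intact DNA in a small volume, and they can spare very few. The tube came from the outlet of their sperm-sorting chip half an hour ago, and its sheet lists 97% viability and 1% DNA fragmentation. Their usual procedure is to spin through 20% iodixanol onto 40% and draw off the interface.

Bands form because sperm stop sinking when they reach a layer denser than they are. Good stallion sperm mostly pass through 20% iodixanol and stop on 40%. Dead and fragmented sperm are somewhat denser, but 40% stops them as well, so the band inherits most of whatever damage I load.

That would matter if I had a raw ejaculate with a substantial damaged population. I would then load it at 30%, between 40% and 20%, and recover the cells that rose to the 20%/30% boundary.

This tube has already been sorted, though. At 97% viability and 1% fragmentation, there is almost nothing for a 30% cut to remove, and splitting the sample further could cost cells the imaging group needs. I only have to gather the sperm in one place, which a cushion does well.

I'll follow their procedure, loading the suspension over 20% and 40% and spinning at 1,000 × g for 20 minutes. Then I'll draw off the interface in a small volume, do the routine count and viability check, and hand it over.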